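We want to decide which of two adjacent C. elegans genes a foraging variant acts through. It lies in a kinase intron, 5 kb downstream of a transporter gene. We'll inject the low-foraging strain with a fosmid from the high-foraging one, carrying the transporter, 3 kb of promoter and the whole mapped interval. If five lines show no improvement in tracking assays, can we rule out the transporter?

That inference treats a clone as complete because it includes the mapped difference. Yet genes can also rely on faraway sequences that are the same in both strains, which no cross between them will locate.

Your transporter copy might be inactive in the relevant cells, perhaps lacking an enhancer or being silenced. All five lines would fail together, and you would credit the kinase by mistake.

So no: rescue may require DNA well outside the interval. Test the transporter with independent alleles and complementation. Begin injections with overlapping fosmids, about 10 ng/µL each, extending some 25–40 kb each way and including the entire kinase gene. Run single-fosmid and marker-only controls. If only the combination rescues, disrupt the transporter within it to see whether rescue depends on that gene, then trim the ends.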